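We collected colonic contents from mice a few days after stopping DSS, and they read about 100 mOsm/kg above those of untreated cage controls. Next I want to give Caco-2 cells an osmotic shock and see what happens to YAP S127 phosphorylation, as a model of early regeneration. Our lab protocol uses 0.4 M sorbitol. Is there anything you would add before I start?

Your phospho-YAP band arises from competing inputs. Mild hyperosmolarity restrains Hippo kinases through OXSR1, seemingly without NLK, whereas sorbitol at 0.2 M or higher activates LATS and strengthens the band. Your readings correspond to just 0.1 M, so your protocol would probably show the opposite of the response you want to model. Treat with 0.1 M for 20 minutes, expecting a lower phospho-to-total ratio, and confirm that CTGF expression climbs. This is lightly documented and not every lab agrees, so run 0, 0.05, 0.2 and 0.4 M alongside.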